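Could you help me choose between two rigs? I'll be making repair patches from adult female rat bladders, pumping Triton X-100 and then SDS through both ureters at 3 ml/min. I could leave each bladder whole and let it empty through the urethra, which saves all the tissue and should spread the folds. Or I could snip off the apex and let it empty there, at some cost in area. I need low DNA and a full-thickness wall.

The real difference between your rigs is whether liquid has to accumulate in a stretchy compartment before it can get out. Inflation sounds like good access for a wash, but washing also means carrying things away. A swollen compartment probably holds released debris against its lining, and its fibres are probably injured by hours under tension.

You couldn't tell from first principles whether better access outweighs those costs, but in rat bladder at your flow rate it doesn't. With the urethra limiting outflow, expect two to three times as much residual DNA, a thinner wall, and heavy losses of collagen and glycosaminoglycan. Your first rig would give a slightly larger patch that is worse on both of your criteria.

Take the second, and cut off the apex so the organ never fills. After at least 24 hours at −80°C, thaw at room temperature, make the cut and put a 26-gauge needle in each ureter. Give six hours of 1% Triton, an hour of deionized water and two hours of 1% SDS, followed by a 24-hour water rinse. The bladder should stay slack throughout. If it starts to round up, unblock the opening or cut it wider.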